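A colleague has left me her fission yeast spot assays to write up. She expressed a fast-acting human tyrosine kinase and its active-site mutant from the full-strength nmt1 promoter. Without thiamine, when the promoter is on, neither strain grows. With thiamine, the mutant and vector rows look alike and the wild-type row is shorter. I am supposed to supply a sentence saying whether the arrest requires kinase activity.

That short row on thiamine catches my eye. Repressed nmt1 still leaks, so this plate tests a low enzyme dose and cannot certify loading. Full induction could make even a feeble mutant inhibitory, so the shared arrest settles nothing.

I will respot fresh, independent, thiamine-grown transformants at matched densities on both media and blot for the mutant. If only wild type falters on thiamine, I will write that the result supports catalytic dependence. Residual activity remains my guess until assayed in vitro, since excess protein alone might explain the induced arrest.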